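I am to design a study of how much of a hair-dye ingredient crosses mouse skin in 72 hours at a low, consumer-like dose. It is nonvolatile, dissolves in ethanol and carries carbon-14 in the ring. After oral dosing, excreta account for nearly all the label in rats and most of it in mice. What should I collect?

Everything I know comes from another route, and partly from another species. If I build on that alone, I will assume a resemblance I haven't tested. Immunologists risk this when they expect monkeys to reject any gene-delivered antibody as readily as HIV antibodies, although a part-mouse one can last months.

My version would be ignoring breath because oral dosing sends little that way. Anything exhaled would vanish from my total, and I'd understate uptake.

So I need air traps, ring label notwithstanding. The rats can't excuse them, and the oral mice can't cap the loss. Dermally, CO₂ can reach about a quarter of absorbed label, on limited evidence and for unknown reasons. I'll use individual sealed flow-through chambers, guarded sites, and iced traps in pairs, isopropanol before 1 N sodium hydroxide. I'll collect throughout and add exhaled label to excreta, cage rinse, gut contents, tissues and carcass.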